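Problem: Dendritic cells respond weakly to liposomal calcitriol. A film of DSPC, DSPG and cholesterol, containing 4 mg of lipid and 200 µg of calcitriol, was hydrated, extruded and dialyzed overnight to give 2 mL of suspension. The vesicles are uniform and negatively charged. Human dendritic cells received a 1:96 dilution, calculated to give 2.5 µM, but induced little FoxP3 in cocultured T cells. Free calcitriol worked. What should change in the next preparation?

This pattern arises when the lipid forms good vesicles but leaves the drug behind. Cholesterol-containing DSPC liposomes retain only about 2% of film-loaded calcitriol after extrusion and dialysis. A dose calculated from the input is therefore about fiftyfold too high, and these cells probably received near 0.05 µM. Tight packing of the saturated chains is the likely, though untested, cause. Size, polydispersity and zeta potential look much the same whether loading succeeds or fails.

1. Replace DSPC with unsaturated DOPC unless you need a rigid membrane. Expect about 60% retention. Exchanging DSPG for cationic DPTAP will not help.
2. Estimate the stock in µM as 2.4 × input in µg × fraction retained / final volume in mL. This recipe should give about 5 µM with DSPC or 145 µM with DOPC.
3. Check that the top dose is practical. Reaching 2.5 µM takes about half the culture volume with DSPC, but under 2% with DOPC. Confirm that the cells tolerate the accompanying lipid.
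4. Save aliquots before extrusion and after dialysis, and measure calcitriol and lipid by reversed-phase chromatography. Percent loading is 100 × (final drug concentration × final volume) / (initial drug concentration × initial volume).
5. Calculate lipid recovery in the same way. Good lipid recovery with little drug indicates poor loading, whereas equal losses point to lost vesicles.
6. Dose each batch by its measured content, since poorly loaded batches can vary by as much as their mean. Include free calcitriol and empty liposomes matched to each batch's lipid dose.

The percentages rest on limited evidence at about 50 µg of drug per mg of lipid, so let your own assay decide, especially if you change that ratio, the cholesterol content or the purification. Reassay stored stocks even when their size and charge are unchanged.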